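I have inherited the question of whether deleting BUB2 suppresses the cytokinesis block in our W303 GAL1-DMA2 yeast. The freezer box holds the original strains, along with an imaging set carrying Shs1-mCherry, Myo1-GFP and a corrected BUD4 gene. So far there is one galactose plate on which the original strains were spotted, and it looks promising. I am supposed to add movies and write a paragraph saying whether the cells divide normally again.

The imaging set has full-length Bud4, while the spotted strains have W303's truncation. That repair stabilizes split septin rings, but it could also change my answer. Under excess Dma2, hyperactive Tem1 restores septin clearance and growth with either allele, yet restores division by cytometry only with the truncation. I don't know whether losing Bub2 behaves similarly, so I can't pair these movies with that plate.

I need control, GAL1-DMA2, bub2Δ and the double, each with both alleles and matching markers. Deleting BUD4 is no shortcut, since that alone lets septins clear.

I'll spot all eight and follow their DNA into the second cycle, adding galactose 30 minutes before G1 release and keeping uninduced controls. I'll film every two minutes, covering the repaired four plus the truncated GAL1-DMA2 and double strains.

My table gets separate columns for septin clearance, myosin constriction, return of 1C and growth. Once I've confirmed the block in each background, my paragraph can say which steps recover with which allele.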